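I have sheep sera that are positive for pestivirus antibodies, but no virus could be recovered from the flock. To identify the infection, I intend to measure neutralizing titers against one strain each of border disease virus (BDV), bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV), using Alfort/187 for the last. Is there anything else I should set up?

Put genotype 2 CSFV in your first run, preferably both Diepholz and Catalonia01, plus the CSFV-related ovine pestivirus if you can get it. One strain cannot represent CSFV. Sheep infected with that ovine virus can neutralize genotype 2 strongly yet neutralize genotype 1, including Alfort/187, more weakly than BDV, so your panel could wrongly indicate border disease. Compare each species' highest titer, without averaging, and require a fourfold lead. Refer a CSFV lead to the veterinary authority. Evidence for this pattern is limited, so sequence any viral RNA found later.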